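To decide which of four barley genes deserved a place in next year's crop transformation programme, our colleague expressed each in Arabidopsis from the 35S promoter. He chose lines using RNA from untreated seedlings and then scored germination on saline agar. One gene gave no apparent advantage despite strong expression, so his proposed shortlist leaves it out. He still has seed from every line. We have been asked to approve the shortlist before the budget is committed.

The exclusion is premature, because it assumes that the gene stayed expressed on saline agar. Stress can weaken promoter activity or hasten RNA decay, so the shortlist may partly reflect which transcripts survived. Support for this comes from a single gene, but one round of qPCR will show whether it applies here.

Before approval, he should resow the lines for all four genes, with wild type, on control medium and at his assay's salt dose. Three independent pools per condition should be harvested at 48–72 hours. After confirming that his references are steady, he should calculate ΔCt as transgene Ct less their mean Ct, and retention as 2^−(saline ΔCt − untreated ΔCt). Each gene should then be judged using its lines with the lowest saline ΔCt.

If the excluded gene remains abundant and still gives no advantage, dropping it is reasonable. If its transcript falls beyond replicate variation in independent lines, it has not had a fair test. It should stay under consideration while he checks the promoter and terminator with an unrelated reporter.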